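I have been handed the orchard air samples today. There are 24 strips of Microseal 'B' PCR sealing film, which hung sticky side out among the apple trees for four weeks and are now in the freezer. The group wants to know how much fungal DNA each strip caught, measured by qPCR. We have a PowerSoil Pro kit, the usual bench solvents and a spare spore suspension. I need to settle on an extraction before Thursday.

My first thought was to soak the spores off in acetone or ethanol, dry the liquid down and extract the residue. That can lose the entire qPCR signal, and I cannot collect these samples again. I will put the film itself into the bead tube instead, folding a 3 × 1 cm piece loosely and beating it in 800 µL of lysis buffer. The adhesive has to survive beating, which this one does. I expect about as much DNA as from spores pipetted straight in, and I will confirm that on spiked spare film first.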